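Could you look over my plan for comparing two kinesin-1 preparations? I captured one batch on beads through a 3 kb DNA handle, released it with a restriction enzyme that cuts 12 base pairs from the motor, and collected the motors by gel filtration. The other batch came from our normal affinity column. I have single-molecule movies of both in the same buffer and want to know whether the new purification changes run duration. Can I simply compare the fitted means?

Fit both batches with the same minimum duration, then bootstrap the ratio of their means and read it directly. A motor still trailing 3 kb of DNA would need more care, because slow diffusion probably lets it rebind unseen, merging runs and adding up to about half to their duration. Your digest leaves only 12 base pairs on the motor, which barely changes its diffusion. Both batches should therefore escape the microtubule equally readily after detaching. Apply no cargo correction, and use the ratio and its confidence interval to judge whether the preparations differ.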